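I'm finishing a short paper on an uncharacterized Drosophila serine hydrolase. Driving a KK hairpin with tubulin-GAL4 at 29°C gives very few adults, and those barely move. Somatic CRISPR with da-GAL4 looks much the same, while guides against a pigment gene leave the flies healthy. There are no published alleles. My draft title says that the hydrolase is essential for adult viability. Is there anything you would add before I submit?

Your title needs a germline null. Separate artifacts can produce matching sickness, and harmless pigment guides say nothing about your own guides' specificity. Use nos-GAL4 with Cas9 to recover two independent frameshifting deletions of essential sequence. Score trans-heterozygotes against siblings at 29°C, inverting vials before eclosion. If they share the defect, keep the title and ideally add rescue. Otherwise, test each reagent in null and wild-type backgrounds: persistent sickness indicates an artifact, whereas protected nulls suggest compensation. Meanwhile, write that the reagents reduce viability and a requirement remains unconfirmed.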